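At first glance, I'd take the many poses reported from a high-speed atomic force movie as proof of a very flexible protein. But the molecule jiggles while being scanned, and matching it to static templates turns ragged outlines into extra conformations.

I'd also have believed that a larger fitted rate constant means a plastic equilibrates faster with a pollutant. It may just have a bigger initial burst, which an exponential tied to zero can only express as speed. Both models blame what they can vary for what they cannot.

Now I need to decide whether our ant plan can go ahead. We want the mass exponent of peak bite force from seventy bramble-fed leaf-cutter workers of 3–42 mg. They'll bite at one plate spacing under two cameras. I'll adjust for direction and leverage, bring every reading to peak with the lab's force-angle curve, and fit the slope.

What can't vary in my analysis? The optimal angle, which is my static template and my forced zero. The exponent would take the blame. Our small ants will open widest, and if the curve wrongly treats that as a disadvantage, I'll inflate their forces and report too flat a slope.

So we aren't ready. The optimum may shift with size, leaving large workers worse placed despite their narrower bites, though the evidence covers only one species. I'll add several spacings per size class, with at least eight ants each, and measure each class's anatomy. Then I'll fit separate optima, regress them on mass, and divide every reading by the fraction of peak for its own size and angle before fitting the exponent.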